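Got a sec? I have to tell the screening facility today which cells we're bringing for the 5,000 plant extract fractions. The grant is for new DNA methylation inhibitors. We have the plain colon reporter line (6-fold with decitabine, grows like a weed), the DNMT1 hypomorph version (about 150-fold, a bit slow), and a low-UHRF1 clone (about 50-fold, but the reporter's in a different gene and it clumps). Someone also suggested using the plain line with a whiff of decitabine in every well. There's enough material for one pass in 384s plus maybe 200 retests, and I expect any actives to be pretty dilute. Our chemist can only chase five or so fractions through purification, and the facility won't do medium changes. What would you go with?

Bring the DNMT1 hypomorph, plus the UHRF1 clone for retests. With dilute actives and only one pass, sensitivity matters most, and you can offset slow growth by expanding cells early. The plain line could miss weak hits, the UHRF1 clone's clumping adds noise, and decitabine is too unstable to give dependable sensitisation without redosing.

The catch is that HDAC or EZH2 inhibitors can raise a DNMT1 hypomorph's reporter tenfold or more without demethylating it, probably because DNMT1 also recruits those repressors. Low-UHRF1 cells seem much less prone to this.

1. Pilot a plate without extracts, trying 500, 1,000 and 2,000 cells in 50 µL for five or six days without feeding. Pick a density that stays subconfluent with Z′ above 0.5, and fill the edge wells with medium to limit evaporation. Check both lines against 1 µM tazemetostat and, separately, 300 nM mocetinostat.

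2. Screen with vehicle and both low and high decitabine on every plate, keeping DMSO at or below 0.5%. Add a viability readout if possible, since toxicity can hide actives.

3. Spend about 160 retests on your top 40 fractions at two doses in both lines. Favour those active in both, though the UHRF1 clone may miss weak ones.

4. Use the remaining 40 on the best ten, checking for signal interference and demethylation by bisulfite sequencing. Give your chemist the five with the best methylation evidence.

I'd only fall back on the plain line plus low decitabine if the hypomorph can't last the pilot without a medium change.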